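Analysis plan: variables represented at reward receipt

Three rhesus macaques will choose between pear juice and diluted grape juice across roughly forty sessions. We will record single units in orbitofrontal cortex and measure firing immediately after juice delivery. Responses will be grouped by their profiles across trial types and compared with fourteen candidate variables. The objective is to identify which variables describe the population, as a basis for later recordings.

Responses will be pooled across comparable sessions, centred, scaled to unit length, mirrored and clustered by spherical k-means. Each candidate subset will be scored by adjusted mutual information (AMI) between cluster membership and assignment to the nearest signed variable, averaged across pools by size. Two-cluster peaks will be disregarded as probable mirroring artefacts.

The overall maximum will not set the number of variables. In this task and window it selects approximately half as many as regression, and different ones, although the two agree at regression's count. Because the procedures are not like-for-like and the true count is unknown, neither number will be treated as established.

Our working count will come from regression on the same responses, with variables added while each explains at least another 5% of responses. Any conclusion that depends on this number will first require testing both methods on simulated responses with known variables and matched trial types, correlations, noise and session variability.

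We will tabulate the best subset at every size, identify the peak, and carry forward the highest-AMI subset at the working count.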